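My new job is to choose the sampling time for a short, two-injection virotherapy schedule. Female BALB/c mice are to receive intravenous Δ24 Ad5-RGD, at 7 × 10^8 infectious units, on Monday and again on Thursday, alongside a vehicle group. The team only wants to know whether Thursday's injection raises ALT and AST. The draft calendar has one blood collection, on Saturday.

Keep Saturday's bleed as the only one. I would add a 12-hour sample if I were assessing a first exposure, when enzymes climb early and can settle before 48 hours. But Thursday's Ad5-RGD follows Monday's by three days, and that repeat dose produces no 12-hour transaminase rise.

That leaves late injury, which other vectors and strains can show. Since it varies from lab to lab, I will look for it by comparing our first small cohort with vehicle. Saturday falls in the right window, so I am approving the calendar.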